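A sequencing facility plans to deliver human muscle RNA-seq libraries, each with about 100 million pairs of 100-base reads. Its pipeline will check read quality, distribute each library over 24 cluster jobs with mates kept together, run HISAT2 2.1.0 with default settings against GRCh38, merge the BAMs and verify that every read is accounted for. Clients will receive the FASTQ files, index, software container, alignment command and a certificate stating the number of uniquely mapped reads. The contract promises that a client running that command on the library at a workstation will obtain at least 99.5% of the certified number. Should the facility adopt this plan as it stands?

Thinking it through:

Can reads go missing in the split or merge? Mates stay together and every read is counted, so I dismiss that. Can the software or reference differ? The container and index settle both. Random tie breaking mostly changes where a multimapper is placed, so it should barely affect the unique count.

Is each pair aligned independently of the others? Not with these defaults. HISAT2 remembers splice sites found in earlier reads and uses them to align later ones. Each cluster job learns from about four million pairs. The client's single run learns from up to 100 million. The certificate therefore describes a different computation from the one the client will run.

Which reads would change category? Mostly those with a short overhang across a junction. More remembered junctions can rescue some, raising the unique count. But they also offer competing placements, turning unique reads into multimappers. A long run accumulates rare and spurious junctions that a small job never sees.

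Which effect should win in muscle? A few very abundant transcripts dominate, including closely related myosins and actins. Even a small job learns their real junctions quickly. Extra depth may then add more ambiguity than rescue. So I lean toward the client getting fewer unique reads. Would the tolerance absorb that? It allows fewer than half a million pairs, and a few abundant genes could plausibly move that many. I am confident of the dependence on splitting, though less sure of its size and direction.

The facility should not adopt the plan as it stands. I would disable temporary splice site reuse in both the cluster jobs and the delivered command. Then I would confirm on one full library that split and unsplit counts agree before signing the guarantee.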